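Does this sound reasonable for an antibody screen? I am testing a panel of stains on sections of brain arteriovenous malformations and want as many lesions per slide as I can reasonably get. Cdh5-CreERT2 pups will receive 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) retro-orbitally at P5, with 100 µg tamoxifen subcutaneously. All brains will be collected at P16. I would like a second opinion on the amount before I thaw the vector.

Yes, go ahead with 1×10⁹ GC. That dose is a problem when mice must reach adulthood with a few separate malformations, because it produces dozens of lesions and reduces survival. Such work calls for about 3×10⁷ GC. You are collecting eleven days after injection and want plenty of lesions, which is just what 1×10⁹ GC suits. Lowering it would leave most of your sections with nothing to test. Monitor the pups daily as usual, and check the yield in your first litter, since titres vary between lots.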